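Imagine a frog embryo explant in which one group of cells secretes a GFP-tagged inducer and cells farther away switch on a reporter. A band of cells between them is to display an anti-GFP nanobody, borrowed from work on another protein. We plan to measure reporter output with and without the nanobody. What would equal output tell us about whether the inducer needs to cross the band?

Let L be the ligand normally reaching the targets and f the fraction that the trap removes. The targets then receive (1 − f)L, and the measured change is R((1 − f)L) − R(L), where R is their response.

This is zero if the response needs no travelling ligand. It is also zero whenever f is zero, whatever the cells need, and it can be near zero if the remainder suffices. Output alone cannot separate these cases.

Nor can f be borrowed from another protein. In worms, Morphotrap captures Wnt/EGL-20 but does not visibly capture YPET-tagged EGL-17, leaving a dispersal-dependent migration normal. For this frog pairing, f must be measured.

First image the band with and without the trap, since capture predicts accumulation there. Then estimate f = 1 − T/C, where T and C are background-subtracted ligand signals in trap and control targets at matched stage and position.

Interpret the reporter only with accumulation and clear depletion. Failing that, try the inducer's receptor in the band, a tag-independent sink that partly depletes worm EGL-17, and measure f again before reading the output.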